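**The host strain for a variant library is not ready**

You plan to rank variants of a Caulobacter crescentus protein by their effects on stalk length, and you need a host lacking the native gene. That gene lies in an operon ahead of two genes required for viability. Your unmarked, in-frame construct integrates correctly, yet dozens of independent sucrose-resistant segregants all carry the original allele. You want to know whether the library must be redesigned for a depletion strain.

Segregant counts reflect survival with the whole engineered allele, including its effects on neighboring genes. A harmless allele with balanced arms should appear in roughly half of them. Zero among n independent segregants limits its frequency to about 3/n at 95% confidence, but does not identify the cause.

**Possible cause.** An in-frame deletion can eliminate an internal promoter or destabilize the operon's RNA. Cells then die for lack of the downstream products. Placing the native operon under an inducible promoter would carry the confusion into your library, because all three products would be depleted together.

**Remedy.** Try a different null allele before redesigning anything.

1. Confirm that the downstream genes are essential, and look for successful disruptions of this locus in relatives. Give those designs priority.
2. Reuse your arms to replace the coding region with a resistance cassette oriented with the operon. Choose a marker different from those on the suicide vector and library plasmid.
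3. Include the cassette's promoter and exclude any terminator behind it. Omega interposons are unsuitable because they stop transcription.
4. Preserve the following gene's ribosome-binding site and start codon, even where they overlap the target.
5. Add the cassette's antibiotic during counterselection. Check for loss of the backbone and every intact target copy, since single crossovers also survive the drug.
6. Do not excise the marker to reuse it. The host may need its promoter.

**Before screening.** Compare downstream transcript levels with wild type, and confirm that the unmodified target alone, supplied in trans, restores any altered stalk length. Otherwise, your ranking may partly reflect disturbed neighbors. These checks matter because the remedy rests on slight evidence from another organism, and its mechanism is inferred.

**If the problem persists.** Express the downstream genes from another site and repeat the deletion. Continued failure then gives better grounds for building a strain that depletes only the target.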